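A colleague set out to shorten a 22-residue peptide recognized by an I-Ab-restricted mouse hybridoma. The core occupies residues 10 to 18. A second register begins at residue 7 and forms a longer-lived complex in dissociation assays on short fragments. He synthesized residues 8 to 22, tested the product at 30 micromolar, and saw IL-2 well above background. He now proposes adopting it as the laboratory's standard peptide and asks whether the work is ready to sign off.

It is not ready, and the default candidate should be residues 6 to 22. His peptide starts at P-2, two positions before the core. That preserves the conserved backbone hydrogen bonds but removes P-3 and P-4, whose native residues can contribute severalfold to potency. A positive well at one high dose can conceal both a higher EC50 and a lower plateau.

The dissociation data do not justify the cut. A longer-lived alternative complex need not reduce stimulation, and short fragments may understate the intended register's stability if they lack its flank. Residue 7 anchors the other register, but it is also P-3 of his own.

I recommend the following steps.

1. Start at the first core residue minus four, which is 6, and keep residues 6 to 9 native. Glycine spacers cannot be assumed to do the same job.
2. Keep residue 7 unless its removal proves helpful or a planned experiment requires a single register.
3. Leave the core unchanged. Stronger anchors may improve binding while sharply reducing recognition.
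4. Assemble the parent and peptides starting at 6, 7 and 8, all ending at 22 with identical terminal chemistry. Include 6 to 22 with glycines at 6 and 7. Comparing this control with 8 to 22 tests length, and comparing it with native 6 to 22 tests side chains.
5. Titrate all five together, from background to plateau, and fit IL-2 = baseline + (maximum − baseline) × dose / (EC50 + dose).
6. Adopt the shortest peptide that matches the parent in both EC50 and maximum across repeated experiments. Suspect competition if disrupting the register at 7 improves activity.

Keeping P-4 is a cautious choice based mainly on one epitope and one allele, and the separate roles of P-3 and P-4 are unresolved. Some epitopes tolerate shorter flanks, and some do suffer from competition. His peptide may pass, but it needs this comparison first.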